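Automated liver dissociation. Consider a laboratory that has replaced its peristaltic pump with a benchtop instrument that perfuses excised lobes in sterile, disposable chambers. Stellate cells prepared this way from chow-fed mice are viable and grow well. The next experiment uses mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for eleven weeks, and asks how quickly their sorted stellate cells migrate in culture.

A digest inherits whatever the tissue holds, and CDAHFD livers probably hold gut bacteria that sterile chambers cannot exclude. Supplement every buffer after the EGTA perfusion with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Retain antibiotics in culture, and treat controls identically. Evidence is limited and sterility is not assured, so inspect pilot diet, chow and buffer-only wells daily.

When sorting, also collect the fragile, droplet-rich cells whose green autofluorescence exceeds that of chow cells. They appear to be stellate cells despite the fibrosis, although co-staining must exclude macrophages.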